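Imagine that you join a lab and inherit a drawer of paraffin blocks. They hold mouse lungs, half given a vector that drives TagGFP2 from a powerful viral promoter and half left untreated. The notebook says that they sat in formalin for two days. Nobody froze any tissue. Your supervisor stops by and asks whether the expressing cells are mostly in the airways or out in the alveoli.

Most of you would order an antibody, because you have heard that paraffin processing kills fluorescence. It certainly can dim it a great deal. But think how much protein those cells contain. If only a portion still works, they may outshine everything around them. Both TagGFP2 and mScarlet can come through this treatment in lung and show up on an ordinary widefield microscope.

So look first. It costs about an hour, against two days for staining. And the order matters, because heating a slide for antigen retrieval may finish off the very signal you could have used.

Here is what you do. Cut five-micron sections from a treated block and an untreated one, and put the neighboring sections aside. Lay the slides on a hot plate at about sixty degrees Celsius, and lift them off as soon as the wax melts. Give them three minutes in xylene, and then three more in a fresh bath. Next come 95 percent ethanol, 75 percent ethanol and distilled water, about three minutes in each. Add a water-based antifade with DAPI and a coverslip. You need no retrieval, blocking or antibody.

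Go straight to the microscope, get your bearings from the nuclei, and switch to the FITC filters. Expose so that the brightest cells almost saturate, then photograph the untreated lung without touching the settings. You should believe signal that has the shape of cells and is plainly brighter than the same structure in the control. Does it glow red too? Then it is probably autofluorescence.

Now, the evidence here is narrow, and labs disagree. Histone-tagged eGFP and zsGreen, for instance, can be bright in frozen sections and nearly vanish in paraffin. Check your own material by staining a neighboring section from a known expresser and comparing the patterns. Stain as well if you see nothing, feel unsure or need to count faint cells. Dark alveoli on an unstained slide do not prove that nothing is expressed there.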